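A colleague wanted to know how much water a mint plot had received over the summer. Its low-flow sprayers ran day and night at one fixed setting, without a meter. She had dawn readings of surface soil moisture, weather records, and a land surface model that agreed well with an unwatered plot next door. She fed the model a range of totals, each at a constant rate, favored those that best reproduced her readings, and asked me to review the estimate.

Her approach is sound. Constant input misleads when the real water arrives in bursts, which can keep modeled soil wetter than the same volume spread evenly. The fit then adds water to compensate, sometimes half as much again, while still correlating well with the truth. Findings on this vary between labs, so for a plot watered in bursts, check by simulating equal totals under both schedules. Her sprayers, however, never stopped or changed setting. The schedule she modeled is the one the mint received, and she can report her estimate with its usual uncertainty.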